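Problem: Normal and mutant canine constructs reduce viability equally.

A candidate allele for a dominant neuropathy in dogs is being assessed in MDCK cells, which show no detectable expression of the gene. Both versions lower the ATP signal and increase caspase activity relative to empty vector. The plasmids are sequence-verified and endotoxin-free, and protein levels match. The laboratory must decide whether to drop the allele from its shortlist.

Possible cause: The host may express a paralog with overlapping function. Normal protein added on top could produce a damaging surplus, obscuring toxicity peculiar to the mutant. Support for this effect is narrow, so test it in your own cells before either assuming it or dropping the allele.

Check: Measure related proteins with reagents validated for dog. If no relevant paralog is appreciably expressed, omit knockdown.

Remedy: Treat cells with control siRNA or siRNA against the canine paralog. The next day, transfect each set with vector, normal or mutant plasmid. Repeat both assays, confirming depletion and matched expression at harvest. Depleted vector cells must stay healthy. Express every reading as a fraction of vector under the same siRNA, and test the construct-by-siRNA interaction over independent repeats.

Interpretation: When depletion makes the normal protein harmless but leaves the mutant toxic, a toxic gain of function is supported. Simple inactivity would resemble vector. Confirm with a second siRNA and, where possible, cells from affected dogs. When both remain toxic, verify the knockdown and titrate the plasmids.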